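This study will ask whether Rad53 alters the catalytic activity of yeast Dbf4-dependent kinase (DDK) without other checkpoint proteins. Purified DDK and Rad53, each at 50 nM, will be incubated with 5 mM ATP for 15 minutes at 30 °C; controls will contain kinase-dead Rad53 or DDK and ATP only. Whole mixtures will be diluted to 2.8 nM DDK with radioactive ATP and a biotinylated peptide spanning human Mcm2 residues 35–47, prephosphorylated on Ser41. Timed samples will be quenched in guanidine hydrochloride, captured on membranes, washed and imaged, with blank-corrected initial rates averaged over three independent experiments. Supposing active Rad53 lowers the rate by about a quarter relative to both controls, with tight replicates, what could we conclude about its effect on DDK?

Let's follow what travels from the first tube into the second. The dilution is about eighteenfold, so we bring along 2.8 nM Rad53 and roughly 280 µM unlabelled ATP. That ATP lowers the label's specific activity, but equally in every arm. Could active Rad53 make enough ADP to inhibit DDK? Even at a generous one turnover per second, we get roughly 45 µM before dilution, about 1% of the ATP, and only 2.5 µM afterwards. That is very unlikely to cost a quarter of the rate.

Next, Rad53 might label the peptide itself. However, phospho-Ser41 primes the neighbouring serine specifically for DDK, and we have little reason to expect comparable activity from Rad53. Any contribution would add counts, so it could only make us underestimate inhibition. To conceal near-complete inhibition, Rad53 would have to rival DDK on DDK's own substrate. A Rad53-only blank would put a number on it.

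What about the quench and membrane? Guanidine stops both kinases while leaving biotin and phosphoserine intact. With biotin-specific capture and washing, autophosphorylated proteins should contribute little, and peptide recovery should be the same across arms.

We can therefore conclude that Rad53 modestly lowers DDK's peptide kinase activity, by about 25% under these conditions, without other checkpoint proteins. The kinase-dead control shows that this requires Rad53 activity, most plausibly through phosphorylation of DDK. Most catalytic activity survives. We haven't distinguished slower turnover from weaker substrate binding, or measured docking and phosphorylation on loaded MCM, where inhibition could be much stronger.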